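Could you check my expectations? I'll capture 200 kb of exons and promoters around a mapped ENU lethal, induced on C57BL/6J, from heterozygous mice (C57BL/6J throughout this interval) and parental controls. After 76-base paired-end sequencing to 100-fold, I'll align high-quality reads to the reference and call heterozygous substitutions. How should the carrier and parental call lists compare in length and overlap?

The expected counts follow from the strain and the target size. The mouse reference is C57BL/6J, so an inbred parental control should have essentially no true heterozygous sites in 200 kb. Any fixed colony differences would be homozygous and shared. ENU induces very roughly one substitution per megabase, giving about 0.2 incidental mutations in the target, in addition to the lethal selected by mapping.

If the work ended with the wrong candidate, one explanation would be a false heterozygous call. At 100-fold coverage, random errors of under about 1% per base will almost never mimic an allele present in nearly half the reads. Misaligned paralogous reads and sequence-specific errors can do so, but these tend to recur in both samples, where the parental control exposes them. One could slip through by falling just below the calling threshold in the parent, which inspection of the parental reads would reveal. With a small, mostly unique target and paired reads from the reference strain, such calls should be too few to obscure the mutation.

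A failure invisible to the control would be a lethal lying outside the baits or in a poorly captured, GC-rich stretch. That is possible, but most ENU mutations with strong phenotypes alter coding sequence or splice sites, so exon capture is likely to include it.

Both lists should therefore be very short after ordinary quality filtering. The parental list should be empty or contain a few recurrent artefacts, and the carrier list should contain those same sites plus about one additional substitution, occasionally two. Essentially no real heterozygous variants should overlap. A carrier-only call near 50% allele fraction, supported on both strands and absent from the parental reads, is a strong candidate to confirm by Sanger sequencing and segregation with the lethal.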